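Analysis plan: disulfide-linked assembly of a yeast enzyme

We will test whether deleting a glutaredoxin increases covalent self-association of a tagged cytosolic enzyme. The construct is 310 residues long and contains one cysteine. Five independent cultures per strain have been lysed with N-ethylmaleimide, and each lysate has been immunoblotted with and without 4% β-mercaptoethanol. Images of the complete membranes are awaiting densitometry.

Slower bands arise on non-reducing blots when disulfides keep subunits together in SDS. In very cysteine-rich proteins, bonds can keep accumulating after every subunit has joined an oligomer, and a reductant series is then needed to reveal differences. This enzyme has one cysteine, so each homodimer has exactly one disulfide, and more bonding means more dimer. We will therefore use the conventional paired lanes.

An analyst unaware of strain identity will measure background-subtracted monomer and dimer signals on unsaturated images. The primary outcome will be dimer/(monomer + dimer) in each non-reduced lane. Bands of other sizes will be recorded separately, as they may represent links to other proteins.

The reduced lanes will serve to confirm that the dimer dissociates and, provided it does, to estimate abundance relative to total protein. Each culture will contribute one value. We will compare strains with Welch's t-test and report the individual values, the mean difference and its 95% confidence interval. Conclusions will refer to the tagged enzyme in blocked lysates.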